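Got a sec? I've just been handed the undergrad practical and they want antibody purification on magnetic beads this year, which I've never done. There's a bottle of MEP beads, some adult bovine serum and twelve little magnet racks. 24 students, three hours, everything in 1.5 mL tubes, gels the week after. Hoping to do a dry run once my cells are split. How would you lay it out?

I'd run twelve pairs, one rack each, with everything pre-aliquoted. Allow 30 minutes for briefing, two hours at the bench and 30 spare.

Start with about 10 mg of beads per pair, equilibrated in 50 mM Tris, pH 8. Add 50 µL serum in 450 µL of that buffer and mix for 20 minutes. Wash three times with 1 mL of the same. Elute twice for ten minutes in 500 µL of 0.5 M acetate, pH 4, neutralising each with about 300 µL of 1 M Tris, pH 9. Read A280, then freeze diluted serum, unbound, washes and eluates in reducing sample buffer.

The usual 50 mM acetate can leave most antibody on beads this concentrated, though it elutes less albumin. Beads vary, so compare 0.05, 0.2 and 0.5 M in your dry run and use the weakest that gives clear bands, scaling the Tris to match. Check that the eluate is near pH 4 before neutralising. Expect bands at 50 and 25 kDa, plus some albumin at 66.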